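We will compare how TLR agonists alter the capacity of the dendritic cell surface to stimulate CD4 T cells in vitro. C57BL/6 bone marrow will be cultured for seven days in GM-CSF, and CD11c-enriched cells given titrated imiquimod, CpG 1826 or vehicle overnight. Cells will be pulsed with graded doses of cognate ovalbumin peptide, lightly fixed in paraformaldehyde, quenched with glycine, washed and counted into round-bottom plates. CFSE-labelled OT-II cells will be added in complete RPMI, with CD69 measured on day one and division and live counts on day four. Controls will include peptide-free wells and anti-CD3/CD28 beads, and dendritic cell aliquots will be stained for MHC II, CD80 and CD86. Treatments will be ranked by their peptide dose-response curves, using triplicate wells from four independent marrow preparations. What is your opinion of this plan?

Fixation is the step I want to think through first, because it stops dendritic cells from secreting cytokines and rearranging their membranes. That would be a serious loss if the aim were to measure their whole priming capacity. Your question concerns the surface, though, and lightly fixed cells generally retain peptide-loaded MHC II and enough costimulatory activity to stimulate OT-II cells. Fixation also stops vehicle-treated cells from maturing during coculture, which preserves the contrast you want. Responses may be weaker, but the peptide titration should accommodate that.

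Could the agonists carry over and act directly on the T cells? Imiquimod and CpG can both influence T cells at sufficient concentrations, but pulsing, fixing, quenching and washing should leave very little free compound. Residual fixative is similarly addressed by glycine and washing, and live counts would expose substantial toxicity. The beads confirm that the T cells can respond, while peptide-free wells reveal activation unrelated to antigen.

I also wonder whether altered antigen processing or cell survival could distort the ranking. Cognate peptide largely bypasses processing, and counting after fixation equalises the number of presenting cells. Treated cells may display more peptide because they carry more MHC II, but that is part of the surface change being measured, and your staining will help interpret it. GM-CSF cultures contain macrophage-like cells even after CD11c enrichment, so the result describes that mixed population. Since every treatment starts from the same preparations, this limits generalisation without undermining the comparison.

Finally, division by day four could saturate or be skewed by selective survival. Graded peptide, early CD69 and live counts together should make either effect apparent, and titrating the agonists avoids ranking them at one arbitrary dose. Activated T cells supply their own IL-2, so proliferation does not require living presenters.

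I would go ahead as planned. I am fairly confident that the risk of a misleading ranking is low, because the design isolates the surface property you set out to compare.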